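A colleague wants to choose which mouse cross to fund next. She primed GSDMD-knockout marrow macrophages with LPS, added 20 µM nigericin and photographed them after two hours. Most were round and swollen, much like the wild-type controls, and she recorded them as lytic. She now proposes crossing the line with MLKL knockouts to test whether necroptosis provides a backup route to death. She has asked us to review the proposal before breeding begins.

Images like these arise from two influences, the cell's death program and the trigger's direct effects. Nigericin is an ionophore and can swell GSDMD-knockout macrophages, probably osmotically, while apoptotic caspases are at work. The cross could therefore spend months pursuing a lytic pathway suggested only by the reagent.

Before breeding, she should repeat the imaging with 5 mM ATP in primed knockout, wild-type and NLRP3-inhibited cells. She should load a caspase-3/7 reporter and 0.1 µg/mL propidium iodide two hours beforehand, then film from baseline, every few minutes, past two hours.

Reporter signal alone will decide nothing, because pyroptosis produces it too. The useful quantity is dye entry time minus reporter onset time. Cells that shrink and fragment, with intervals clearly above the wild-type spread, are apoptotic even if they rupture later. Swelling with coincident signals means primary lysis. Discordant cells remain ambiguous, and brief blebbing is not death.

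Not every laboratory sees this trigger difference, so she should run nigericin alongside and blot for cleaved caspase-3 and caspase-8. If apoptosis predominates, her photographs no longer justify the cross.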